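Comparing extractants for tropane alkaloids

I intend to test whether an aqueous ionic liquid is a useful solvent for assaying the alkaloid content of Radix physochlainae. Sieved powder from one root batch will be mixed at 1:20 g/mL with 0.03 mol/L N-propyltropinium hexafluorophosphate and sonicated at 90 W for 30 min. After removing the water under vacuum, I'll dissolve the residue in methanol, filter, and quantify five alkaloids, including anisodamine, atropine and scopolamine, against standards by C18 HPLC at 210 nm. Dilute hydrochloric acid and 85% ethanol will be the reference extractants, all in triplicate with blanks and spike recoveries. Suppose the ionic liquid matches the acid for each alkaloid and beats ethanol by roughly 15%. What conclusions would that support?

Absorbance at 210 nm is unselective, and the involatile ionic liquid will accompany the alkaloids into the methanol. Its tropane skeleton might suggest a false signal, but these alkaloids absorb mainly through their aromatic ester groups, which the saturated cation lacks. It cannot become atropine during sonication, and any absorbing impurity would appear in the blank.

Hexafluorophosphate could shift retention by pairing with protonated alkaloids, or root constituents could co-elute. Spikes would reveal shifted peaks or losses, however, and interference is unlikely to reproduce the acid's result for five separate compounds.

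If the ionic liquid contributed nothing, the extractant would behave like water, since 0.03 mol/L is only about 1% by weight. Water could perform well because the alkaloids occur largely as soluble salts. This limits the explanation of the yield without undermining its measurement.

Given clean blanks and good recoveries, the results would support the solution as a useful assay extractant for this batch, comparable to dilute acid and roughly 15% better than 85% ethanol under these conditions. They would not establish exhaustive extraction or an advantage over acid, and crediting the ionic liquid itself would require a water-only comparison.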